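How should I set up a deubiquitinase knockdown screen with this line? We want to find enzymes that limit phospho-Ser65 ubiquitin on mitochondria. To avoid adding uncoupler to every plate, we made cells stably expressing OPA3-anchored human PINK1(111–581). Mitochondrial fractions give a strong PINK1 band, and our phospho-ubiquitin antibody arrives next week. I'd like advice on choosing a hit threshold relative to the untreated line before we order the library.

Best answer: Hold the order, because your line may have no baseline signal to set a threshold against. Anchored PINK1 can be abundant without detectably phosphorylating ubiquitin or Parkin, even after depolarization. Although such fusions have been reported to recruit Parkin, activation probably depends on engaging the TOM import complex, which your anchor skips. Validate the line first.

1. Choose an alternative that travels through TOM. Wild type should activate on depolarization, as should residues 111–581 behind an HSP60, OTC or F1-ATPase beta presequence. Avoid using only PINK1's residues 1–34 as the leader, since they support import without activation.

2. Verify that everything from Ile111 onward is present. Residues 111–135 form a predicted helix that packs against the C-terminal extension, and small deletions there can abolish activation.

3. Express your fusion, HSP60–PINK1(111–581), wild type and kinase-inactive D384A at controlled levels in PINK1 knockout cells. The HSP60 fusion separates targeting from truncation.

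4. Compare vehicle with 10 µM CCCP, starting at three hours. OPA1 cleavage confirms depolarization, and basal PINK1 cleavage indicates import.

5. Blot separately for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Divide each by a mitochondrial loading control, then by the corresponding value for depolarized wild type.

If the controls work and your fusion is plentiful, uncleaved and silent, screen in depolarized cells expressing wild type instead. Set the threshold from the spread of nontargeting controls in that line, with D384A defining background. Otherwise, an empty hit list could simply mean that almost no phospho-ubiquitin was being made.

Results differ between labs, and this warning rests on blots of one anchor in one cell background, so test your line before discarding it. Weak activity remains possible. If you see a signal, titrate expression and follow both phosphorylation and Parkin recruitment, since overexpression or feedback might exaggerate recruitment.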